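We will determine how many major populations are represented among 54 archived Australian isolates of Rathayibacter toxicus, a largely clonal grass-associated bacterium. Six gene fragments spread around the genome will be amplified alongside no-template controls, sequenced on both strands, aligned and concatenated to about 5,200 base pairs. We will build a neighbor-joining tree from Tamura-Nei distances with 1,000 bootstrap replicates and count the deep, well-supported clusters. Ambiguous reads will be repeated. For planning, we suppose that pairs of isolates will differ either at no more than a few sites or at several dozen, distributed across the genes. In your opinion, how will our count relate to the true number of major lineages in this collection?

Multilocus trees work best when genes share one ancestry and carry enough variation to separate groups. Recombination could break the first condition by creating mosaics that look like extra lineages. Here, though, the organism is largely clonal and the differences are spread across genes, so a single imported fragment cannot explain the clusters.

The second condition can fail in very uniform bacteria, where six fragments may miss real divisions. But several dozen differences in 5,200 bases is roughly 0.5 to 1% divergence, against less than about 0.1% within groups. That is a clear gap, with negligible saturation, so neighbor-joining should recover it with strong support. A hidden lineage of comparable depth would have to show almost no changes where dozens were expected, which is very unlikely. Recent sublineages may go unresolved, but those are not what you are counting.

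I expect your count to equal the number of major lineages represented among the 54 isolates. Count any isolate separated from all others by dozens of confirmed differences as its own lineage, even though a singleton has no cluster bootstrap value. The result describes this collection, and unsampled lineages may exist elsewhere in Australia.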